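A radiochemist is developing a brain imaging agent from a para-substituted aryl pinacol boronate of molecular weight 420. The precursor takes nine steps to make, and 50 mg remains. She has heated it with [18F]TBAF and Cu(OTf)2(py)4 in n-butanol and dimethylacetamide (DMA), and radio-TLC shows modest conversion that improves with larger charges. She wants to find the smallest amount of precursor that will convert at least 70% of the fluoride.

The order of addition must be settled before the loading. Stirring the fluoride with copper before any boronate is present can roughly double conversion when precursor is scarce. A curve obtained by combining everything, premixing copper with boronate, or adding copper last can therefore overstate the requirement. Early formation of a copper–fluoride complex is the suggested, but unproven, explanation.

1. Dissolve 7 µmol of boronate (7 × 420 / 1000 = 2.94 mg) in 300 µL of DMA. Separately dissolve equimolar copper complex, about 4.9 mg, in 100 µL of DMA.
2. Dry the fluoride with little base, such as 0.75 µmol of tetrabutylammonium bicarbonate, and redissolve it in 200 µL of n-butanol.
3. **Add the copper solution alone and stir for 5 minutes at room temperature.**
4. Introduce the boronate and stir at 110 °C for 10–15 minutes.
5. Cool, quench with 1 mL of water, and measure conversion.

The benefit is documented for only one unhindered substrate, and the stirring time has not been optimized, so begin with replicate runs with and without step 3. Then, retaining that step, decrease boronate and copper together while conversion stays above 70%. Select the heating time t, in minutes, that gives the largest value of conversion × 2^(−t/109.7).

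Hold n-butanol:DMA near 1:2 by volume, since conversion falls as the alcohol is cut back. Excess copper offers a small gain and burdens purification. The preliminary stir should not be expected to overcome ortho hindrance, and other fluoride sources or precursor classes require their own comparison.

Establish product identity by HPLC co-injection. Also inject an authentic sample of the protodeboronated arene, which may elute close to the tracer and compete for its binding site in the brain.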